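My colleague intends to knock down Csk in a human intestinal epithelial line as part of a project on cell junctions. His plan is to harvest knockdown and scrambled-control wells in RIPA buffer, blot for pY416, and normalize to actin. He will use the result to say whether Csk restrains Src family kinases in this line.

The plan needs a pilot before it relies on lysates alone. In embryonic mouse cortical neurons, two days after transfection and plating, Csk knockdown raises the fraction of pY416 that co-purifies with surface proteins while the total scarcely moves. Whether this epithelial line behaves that way is an open question.

He should surface-biotinylate intact replicate pairs, quench, and replace RIPA with an SDS-free, 1% Triton X-100 buffer containing protease and phosphatase inhibitors. That keeps kinases bound to labeled proteins. After reserving input, he should capture the rest on streptavidin and blot both for pY416 on one membrane, matching labeling, capture and loaded proportions. His report should give each signal and the pull-down-to-input ratio. He must also verify Csk depletion and a pull-down signal above that of unbiotinylated cells.

Should neither signal increase, he can report no detectable change, which leaves open local changes in unrecovered kinase. Should both increase alike, his lysate plan is sufficient. Should the pull-down increase over a nearly steady input, he should measure both throughout the project.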